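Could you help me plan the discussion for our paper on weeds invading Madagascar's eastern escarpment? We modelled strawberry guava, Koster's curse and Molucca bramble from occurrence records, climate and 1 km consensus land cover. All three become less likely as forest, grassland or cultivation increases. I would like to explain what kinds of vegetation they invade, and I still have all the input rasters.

Check first whether your models are following map disagreement. Consensus values express agreement as well as cover, so disputed pixels lack a high score in any class, which could explain all your declining curves.

Take the per-pixel maximum across all classes except open water, restoring any you dropped. Lay that map beside each weed's predictions, and compare occurrences with background points. If favourable sites have unusually low maxima, discuss an association with uncertain land cover. Save any claims about avoided vegetation or invaded edges until you have field evidence or independent, finer imagery.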